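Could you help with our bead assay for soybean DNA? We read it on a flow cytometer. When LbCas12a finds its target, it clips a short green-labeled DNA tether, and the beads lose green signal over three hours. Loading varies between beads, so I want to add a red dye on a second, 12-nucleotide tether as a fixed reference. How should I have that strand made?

Most people would first try phosphorothioate or 2′-O-methyl throughout. Activated LbCas12a cuts both, which makes quenched reporters brighten and would make your beads lose red dye. Your green-to-red ratio would then understate the activity.

Use locked nucleic acid (LNA) at every position, with no DNA spacer. Mixed LNA and DNA strands are simply cut more slowly or at favored sites.

Experience across labs is mixed, and your surface needs its own test, so I suggest this plan.

1. Incubate the beads at 37 °C with 50 nM LbCas12a and 50 nM guide, with and without 20 nM target.
2. Sample beyond three hours. Red intensity should agree between conditions while green falls strongly with target.
3. Expose 500 nM free red strand to the activated mixture, stopping aliquots at intervals by heating to 65 °C for 10 minutes.
4. Resolve them on 20 percent polyacrylamide with 8 M urea, and require a lasting full-length band without fragments.

Normalize to red once both checks pass, and retest if you move to crude seed extracts.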